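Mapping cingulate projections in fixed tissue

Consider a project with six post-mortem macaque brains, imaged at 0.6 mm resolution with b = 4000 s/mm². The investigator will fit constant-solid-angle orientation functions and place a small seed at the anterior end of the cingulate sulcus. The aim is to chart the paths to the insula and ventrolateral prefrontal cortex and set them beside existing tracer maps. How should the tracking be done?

Most people would begin by tracking straight from the fitted functions under the usual anatomical constraints, and for these brains that is the right choice.

The same approach often fails in living humans scanned at 7 T with b-values up to 2000 s/mm². There, anterior–posterior orientations dominate deep frontal white matter and keep cingulate streamlines from moving laterally. When the insular and ventrolateral prefrontal routes are missing for that reason, each direction's amplitude in the crossing region is divided by its across-subject standard deviation, and the tracking is repeated.

The material here, however, is post-mortem macaque tissue imaged at high resolution. Such scans show both routes without correction, so reweighting has no missing pathway to restore.

Place the seed on the white matter surface at the sulcus tip and leave the orientation functions as fitted. Run probabilistic tracking to obtain connection densities, and deterministic tracking to view the trajectories, including the passage through the extreme capsule to the insula. Then compare those uncorrected results directly with the tracer maps.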